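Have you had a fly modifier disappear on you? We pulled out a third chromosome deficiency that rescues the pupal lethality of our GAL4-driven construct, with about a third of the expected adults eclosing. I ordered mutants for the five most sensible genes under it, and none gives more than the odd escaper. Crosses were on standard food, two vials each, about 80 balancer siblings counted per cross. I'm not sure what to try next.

I don't keep flies, but this is common. I'd next test two or three overlapping deficiencies, ideally from another collection, alongside your original.

- If none rescues and they span the interval, suspect a background modifier, my first bet. Recombine it away from the deficiency and map it.
- If one rescues, you probably picked the wrong genes or weak alleles. Narrow the interval, then test nulls or RNAi for everything left. Should all fail, try pairs, or restore regions with duplications.

Also cross the deficiency to your driver with UAS-GFP, since reduced GAL4 activity can mimic rescue. Your counts were enough to catch an effect this large, but for partial rescue, score about 200 siblings and include a matched background control. Hold temperature steady, because cooler vials weaken GAL4 and yield escapers.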